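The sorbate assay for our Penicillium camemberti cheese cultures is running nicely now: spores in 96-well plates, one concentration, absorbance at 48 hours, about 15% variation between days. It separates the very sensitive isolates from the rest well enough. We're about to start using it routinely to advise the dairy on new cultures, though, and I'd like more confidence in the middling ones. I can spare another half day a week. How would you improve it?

I'd spend the time on a dose series, since one concentration can't reliably rank the middling isolates.

1. Use a sorbate-free control and six concentrations in 1.5-fold steps around your current dose. Fit an IC50 against each isolate's own control.
2. Buffer to the cheese's pH and check after adding sorbate, because small shifts change its potency considerably.
3. Include a sensitive reference and a proven dairy culture on every plate, and report results relative to the latter.
4. Run duplicates on three separate days, with counted spores of the same age and water in the outer wells.
5. Add a 72-hour reading to distinguish delay from lasting inhibition.
6. Wells can miss poor surface growth, though this may not apply to your mould. Check once by comparing colony extension of middling and passing isolates on agar with zero, moderate and high sorbate.

If time runs short, keep your present assay as the first screen. Confirm borderline cultures on cheese at ripening temperature before recommending them.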